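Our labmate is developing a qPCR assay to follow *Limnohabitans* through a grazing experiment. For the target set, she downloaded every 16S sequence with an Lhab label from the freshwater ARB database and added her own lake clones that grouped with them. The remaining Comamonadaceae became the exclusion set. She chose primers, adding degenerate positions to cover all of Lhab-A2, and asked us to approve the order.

Hold the order until the target set is verified. Lhab-A2 apparently includes *Polaromonas* relatives alongside true *Limnohabitans*, so primers broadened to cover it may count both. A specificity check against the same labels would score that mistake as success.

The main repair is a fresh alignment, because slight errors in the stored one can misgroup close genera. She should pool her clones and references with near-full-length sequences from cultures of every neighbouring genus, including *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*, discard the gaps, and align everything in MAFFT. After choosing a model from the data, she should run likelihood and Bayesian analyses, repeating them on the stored alignment and on sequences clipped to her clones' region.

Targets must stay supported within *Limnohabitans* at either length after realignment. Lhab-A2 targets should also carry the R-BT065 and Rho-BAL47 sites where sequenced. The *Polaromonas*-related branch, which lacks both, belongs in the exclusion set. Unstable sequences and the unresolved Lhab-A4 belong in neither set for now. She can then redesign the primers.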